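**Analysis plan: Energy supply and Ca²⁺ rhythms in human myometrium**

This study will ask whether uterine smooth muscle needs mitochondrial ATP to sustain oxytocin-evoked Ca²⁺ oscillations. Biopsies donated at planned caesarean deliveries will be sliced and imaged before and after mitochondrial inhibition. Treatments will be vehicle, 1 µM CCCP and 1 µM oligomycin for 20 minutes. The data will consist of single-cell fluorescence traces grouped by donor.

**Rationale.** Inhibition by both drugs will not establish ATP dependence, because oligomycin can imitate an uncoupler by increasing reactive oxygen species (ROS). Every treatment will therefore be crossed with 10 µM MitoTEMPO.

**Primary analysis.** Spikes will be measured after dividing F/F₀ by an asymmetric least squares baseline. For each drug, we will compare inhibition, defined as 1 − after/before, between antioxidant and matched control slices. Donors will be the replicates in a paired analysis.

**Supporting measurements.** Total ROS and superoxide will both be assayed so that an increase is less likely to be overlooked. TMRE will report mitochondrial depolarization.

**Decision rules.** Rescue restricted to oligomycin will indicate an oxidative component in its action. Rescue under both drugs will suggest shared ROS involvement. We will consider ATP responsible for unrescued inhibition only if the ROS increase was prevented and measured ATP fell.

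**Uncertainty.** The oxidative effect rests on limited vascular evidence and has not been seen uniformly. We will determine its size in myometrium, where ATP may prove limiting.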